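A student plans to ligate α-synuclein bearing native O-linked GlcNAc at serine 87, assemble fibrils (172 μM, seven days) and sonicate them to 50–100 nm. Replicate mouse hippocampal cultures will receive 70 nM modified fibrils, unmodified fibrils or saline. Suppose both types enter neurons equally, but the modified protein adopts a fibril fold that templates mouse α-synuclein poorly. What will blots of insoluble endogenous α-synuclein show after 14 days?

Cultures given modified fibrils should show much less insoluble endogenous α-synuclein than those given unmodified fibrils. Unmodified seeds should produce a clear monomer-sized band and higher molecular weight species, with strong phospho-serine 129 staining. Modified seeds should give a weak signal, and saline should give little or none. A rodent-specific antibody will distinguish the neurons' protein from added human protein.

Insoluble material accumulates when seeds recruit soluble mouse α-synuclein onto their ends. With dose, length and uptake matched, the difference comes down to templating, which the modified fold does poorly.

Could O-GlcNAcase erase that difference by removing the sugar after uptake? It would have to reach sugars on a tightly packed fibril, and their removal would then have to convert the seed into an efficient template. The fold was set during assembly and is held by many stacked hydrogen bonds and side-chain contacts, so losing some accessible sugars is unlikely to rearrange it. The modified seeds should therefore remain the weaker seeds over the 14 days.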